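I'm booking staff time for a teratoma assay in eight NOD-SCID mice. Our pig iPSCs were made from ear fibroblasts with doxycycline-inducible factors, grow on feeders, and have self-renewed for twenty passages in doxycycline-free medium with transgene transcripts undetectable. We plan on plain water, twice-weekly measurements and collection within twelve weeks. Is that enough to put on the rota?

Inducible factors make me ask whether the graft will be losing something it lives on. When a pig line still needs them, its tumors can shrink within days of withdrawal, probably because the need persists in the animal. That means booking about seven weeks of induction, then a week of daily measurements before harvest.

Your cells, however, have renewed themselves for twenty passages with the transgenes off. Plain water takes away nothing that they use, so the ordinary assay applies.

Book the twice-weekly measurements alongside routine welfare checks, reserve the cages for twelve weeks, and collect each tumor at your usual size endpoint.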